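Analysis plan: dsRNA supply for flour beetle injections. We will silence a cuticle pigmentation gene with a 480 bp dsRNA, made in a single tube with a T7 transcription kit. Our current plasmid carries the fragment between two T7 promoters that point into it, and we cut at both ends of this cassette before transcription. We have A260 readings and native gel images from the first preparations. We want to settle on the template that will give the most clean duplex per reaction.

We will rebuild the template, because inward-facing promoters yield roughly three- to sevenfold less in vitro, probably through polymerase interference. Two promoters, about 225 bp apart, will face outward, each transcribing its own target copy into three tandem terminators. The copies will be direct repeats, so that both strands are made. We will linearize in the backbone and treat the product with DNase and RNase T1, since terminators plus trimming give fewer apparent multimers than run-off transcription. Evidence covers few targets, so we will compare both templates by purified, full-length yield.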